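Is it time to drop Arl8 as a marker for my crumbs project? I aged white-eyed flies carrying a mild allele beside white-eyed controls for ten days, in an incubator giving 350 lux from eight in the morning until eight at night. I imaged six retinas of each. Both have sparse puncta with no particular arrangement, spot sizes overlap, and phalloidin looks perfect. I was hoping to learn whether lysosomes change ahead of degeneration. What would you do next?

Keep the marker and repeat with stronger lamps. Your controls are the clue: their puncta should form rows near the rhabdomere bases, and that arrangement is dependable only with bright days. The mutant's enlargement also requires light, probably to push rhodopsin through the degradative pathway. Your flies may never have been challenged enough to differ.

Leave the timer at 12 hours on and 12 off, but bring the reading at the vials to 2,100–2,500 lux. Hold the adults at 25°C on carotenoid-containing food for five days. Ten also works, and this mutant's retina remains intact that long. Keep the nights properly dark, because nonstop light at this level gives controls clusters as well and wipes out the size difference.

Dissect at about two in the afternoon, six hours into your light period, and process the genotypes side by side. Look at controls before anything else. Rows mean you can proceed. Scattered spots with hardly any clusters suggest the lamps are still too weak, whereas many large clusters point to excessive exposure or a leak at night. Next, confirm with phalloidin that mutant rhabdomeres have survived.

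For analysis, trace ommatidia lying lengthwise in a channel other than Arl8, using optical sections separated by 1 µm or more. Accept spots at least five standard deviations brighter than the traced region's mean. Average their size and intensity within each stack, then divide by the same run's control average. Stacks from one retina are not independent, so combine them before testing. Spot counts and aspect ratios will not separate these genotypes. Finally, check that any increase disappears in dark-kept or carotenoid-deprived siblings.

The evidence is limited to one allele in one laboratory, and the lowest useful intensity is unknown, so retain a 350-lux group to test my diagnosis. Pigmented eyes, different lamps and other mutants need fresh calibration. Some mutants lose rhabdomere integrity within ten days on dimmer cycles, and some show other endolysosomal defects under room lighting.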